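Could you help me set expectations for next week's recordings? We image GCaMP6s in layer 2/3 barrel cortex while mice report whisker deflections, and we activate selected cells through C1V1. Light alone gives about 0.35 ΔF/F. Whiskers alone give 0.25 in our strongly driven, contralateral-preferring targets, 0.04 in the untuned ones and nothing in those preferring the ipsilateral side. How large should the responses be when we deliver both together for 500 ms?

Expect about 0.60 ΔF/F in your strongly driven group, the full sum of 0.35 and 0.25. Whisker input recruits inhibition, but the net loss falls on untuned and oppositely tuned neurons, so discounting every target would underestimate your best responders.

For the other two groups, add the separate responses and subtract roughly 0.1. That gives 0.29 for untuned cells and 0.25 for ipsilateral-preferring cells, both below light alone. This deduction rests on limited evidence, so interleave separate, combined and blank trials and check each group against its own sum.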